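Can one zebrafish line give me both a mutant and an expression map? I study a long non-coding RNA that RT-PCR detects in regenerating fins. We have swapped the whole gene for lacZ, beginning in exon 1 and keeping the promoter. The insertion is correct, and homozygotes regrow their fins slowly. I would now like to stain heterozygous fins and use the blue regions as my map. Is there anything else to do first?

Possibly, but slow regrowth does not validate your reporter. At mouse Hotair, near-complete replacement from exon 1 retains the promoter and causes the phenotype without reporting, while replacement from exon 2 reports faithfully. That is only one locus, so your allele is simply unvalidated. Stain about five heterozygous fins with wild-type and proven lacZ controls, then compare with in situ hybridization in matched wild types. If yours are blank despite RNA and working controls, map the RNA directly or make an exon 2 reporter. Keep your deletion as the surer null.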